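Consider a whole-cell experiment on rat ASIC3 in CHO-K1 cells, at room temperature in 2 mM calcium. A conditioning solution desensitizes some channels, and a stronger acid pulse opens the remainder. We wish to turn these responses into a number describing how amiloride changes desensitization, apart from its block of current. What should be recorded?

The test peak counts available channels. Normalizing a drug-free pH 6 test to a step from pH 8 gives availability:

A = 1 / (1 + 10^[n(m − pH)])

Here pH is the conditioning value, m the midpoint and n the steepness. Amiloride lowers m, so its effect is Δ = m(control) − m(drug).

If Δ arose independently of voltage, we could simply depolarize to reduce block. Slowing of open-state desensitization allows this. But with 1 mM amiloride, Δ is about 0.4–0.7 at −70 mV and only 0.1 at +50 mV with internal sodium, most likely because it requires the pore.

Hence Δ needs measuring at each voltage. Calcium must stay fixed because raising it reduces Δ, and the pipette solution must match because sodium's role is unresolved. Begin with 20 seconds near pH 6.9, with and without drug. Control A should agree across voltages, and amiloride should raise A at −70 mV. Since the equation assumes equilibrium and amiloride slows its approach, check longer conditioning. Then vary conditioning pH, fit m, and quote Δ at the voltage your question concerns.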